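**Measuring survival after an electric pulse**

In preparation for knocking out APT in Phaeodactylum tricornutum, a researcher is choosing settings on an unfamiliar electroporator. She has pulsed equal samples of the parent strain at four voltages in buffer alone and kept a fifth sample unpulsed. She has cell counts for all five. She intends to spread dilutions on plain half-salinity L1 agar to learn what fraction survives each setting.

The customary choice is agar with no added purine, and its weakness appears when new APT knockouts are selected on 10 µM 2-fluoroadenine. In that setting, leaving out 5 µg/ml adenine sacrifices mutants that could have been recovered under effective selection.

These samples, though, were pulsed in buffer alone. They received no editing reagents and will meet no drug, so that weakness does not apply. Plain agar is correct. Indeed, adenine inhibits wild-type cells and would add a second stress to a measurement meant to isolate the effect of voltage.

The researcher should plate several dilutions of each sample in replicate, incubate them together, and count plates with well-separated colonies. Plating efficiency is the number of colonies divided by the number of cells spread. Relative survival is the plating efficiency of a pulsed sample divided by that of the unpulsed sample. She can take these values at face value and rule out settings that kill too many cells. Whether the remaining settings deliver Cas9 efficiently needs a separate test.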